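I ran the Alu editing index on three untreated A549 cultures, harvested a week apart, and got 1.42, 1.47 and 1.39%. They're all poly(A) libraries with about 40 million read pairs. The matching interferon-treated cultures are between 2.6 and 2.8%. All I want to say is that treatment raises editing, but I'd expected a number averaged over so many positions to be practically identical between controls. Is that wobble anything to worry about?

No, that wobble is nothing to worry about. Your controls average 1.43% with a standard deviation of 0.04 percentage points, which is tight for independent cultures. Interferon nearly doubles the index, and the rise is about sixteen times the entire range of your controls.

Averaging over so many positions removes most of the counting noise, but it can't remove anything that shifts the whole sample together. Small differences in confluence, basal ADAR1 expression or the amount of intronic RNA surviving poly(A) selection will all move the index slightly.

To write it up, I would do the following:

1. Plot all six values, joining each control to its matching treated culture, so readers can see the consistency.
2. Report the mean paired increase with its 95% confidence interval. If you want a p value, use a two-sided paired t-test on the three pairs, since the culture is your unit of replication.
3. Give the interferon type, dose and duration in the methods, along with the library type, read length and software version, because absolute index values depend on the protocol.

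You can simply say, "Interferon treatment increased the Alu editing index approximately 1.9-fold, from a mean of 1.43% to between 2.6 and 2.8%, in three independent experiments."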